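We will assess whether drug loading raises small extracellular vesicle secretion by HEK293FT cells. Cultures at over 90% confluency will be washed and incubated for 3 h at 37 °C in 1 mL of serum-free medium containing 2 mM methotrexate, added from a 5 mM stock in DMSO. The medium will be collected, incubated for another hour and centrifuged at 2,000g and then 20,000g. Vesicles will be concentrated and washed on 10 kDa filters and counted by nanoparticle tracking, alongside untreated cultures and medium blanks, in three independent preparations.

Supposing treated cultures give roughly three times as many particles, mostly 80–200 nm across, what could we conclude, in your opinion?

You could conclude only that the treated medium contained more particles. The result would not show that methotrexate increases vesicle secretion, because the treatment is also 40% DMSO.

Reaching 2 mM from a 5 mM stock takes 400 µL of stock in each millilitre. Cells are normally kept at about 0.1–0.5% DMSO. Three hours in 40% at 37 °C would disrupt their membranes and kill most of them, so I would expect detached cells, membrane fragments and aggregated protein whether or not the drug was present.

The later steps would not separate that material from secreted vesicles. Much of the small debris stays suspended at 20,000g, a 10 kDa filter retains it, and nanoparticle tracking counts it in the same 80–200 nm range. Untreated cultures and medium blanks cannot reveal what the solvent does to cells, and three preparations would simply reproduce the injury. Even a matched 40% DMSO control would only compare two sets of dying cultures.

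I would remake the stock. Methotrexate disodium is water-soluble enough to give 2 mM without DMSO, with the medium's pH checked afterwards. Use a matched vehicle, measure viability and LDH release at collection, and include drug-containing medium without cells to detect precipitate. If healthy cultures then release more particles per viable cell, with a corresponding rise in CD9, CD63 or CD81, you would have good evidence of increased secretion.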